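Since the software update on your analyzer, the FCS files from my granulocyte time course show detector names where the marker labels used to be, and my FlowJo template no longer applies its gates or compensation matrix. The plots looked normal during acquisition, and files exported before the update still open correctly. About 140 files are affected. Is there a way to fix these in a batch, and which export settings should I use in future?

Yes, this should be fixable in a batch, and the event data are very likely intact. The update has probably changed the parameter keywords: $PnN holds the channel name that FlowJo uses for gates and compensation, while $PnS holds the marker label.

1. Back up the originals, then compare one old and one new file in FlowJo's keyword view. Check $PnN, $PnS, the range ($PnR) and the matrix ($SPILLOVER or SPILL). Blank $PnS explains missing labels, but failing gates suggest that $PnN changed too, even if only by a suffix.
2. If the experiment is still in the acquisition software, restore the labels and, if possible, the old channel names. Export one file, test it against your template, then batch export the rest.
3. Otherwise, use flowCore in R. Loop over the files with read.FCS, setting transformation and truncate_max_range to FALSE, restore the names and labels from a lookup table, and save to a new folder with write.FCS. Rename the spillover matrix columns to match, and map by detector and filter, since parameter order may have changed.
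4. Before running all 140, confirm that one repaired file has the same event count and uncompensated medians as its original, and that the compensated plots and gates look right.

If you'd rather avoid scripting, put the new files in their own FlowJo group, rebuild the matrix from single stains exported after the update, and recreate the gates and labels once for the group. If your time course spans the update, also compare detector gains and QC bead values before pooling intensities.

For future exports, use the same FCS version as your working files (normally 3.0 or 3.1), enter marker labels before acquisition, keep the same area, height and width parameters, and export uncompensated data with the matrix embedded. Menu names vary by software, so once a test file works in FlowJo, save those settings as a new acquisition template.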